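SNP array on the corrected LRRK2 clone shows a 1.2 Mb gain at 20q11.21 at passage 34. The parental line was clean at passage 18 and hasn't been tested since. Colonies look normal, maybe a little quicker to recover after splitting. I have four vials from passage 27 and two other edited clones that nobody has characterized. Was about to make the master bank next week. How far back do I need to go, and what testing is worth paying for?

Go back to passage 27, but test it before trusting it, and postpone the master bank. This is the common culture-acquired gain that usually spans BCL2L1, whose survival advantage fits the quicker recovery. It can alter neural differentiation and mask cell death phenotypes, so I wouldn't use the passage 34 cells for a LRRK2 comparison.

Thaw one passage 27 vial and both other clones, and collect DNA from those and the parental line, ideally both your current stock and the passage used for editing. Run a BCL2L1 copy number ddPCR, with passage 34 DNA as the positive control and passage 18 as the negative. It's cheap and typically detects the gain in about 10 to 20% of cells. Ordinary qPCR will do for a fully affected clone, but is poor for mosaics. Any DNA left from clone screening is worth including, because the gain may date from that bottleneck.

If passage 27 is clean, expand it as little as possible and bank it. If it carries the gain, switch to a clean sibling clone, and ideally bank both, since two independent corrections make a stronger control. Subcloning a mosaic culture is worthwhile only if the siblings fail. If all three are uniformly affected, the gain probably predates editing, and I'd re-edit from passage 18 or earlier.

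Save the larger spending for clones that pass. Confirm the correction by sequencing and exclude loss of one allele, which can masquerade as a perfect repair. Then pay for a SNP array on the bank itself, G-banding for balanced rearrangements, STR identity and mycoplasma testing. Array the parental stock you'll compare against too. I'd skip whole-genome sequencing.

Allow about a month's delay. Keep a spare culture going for five passages beyond the bank and repeat the ddPCR, since a hidden minority tends to expand quickly, then recheck working cultures every five to ten passages.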